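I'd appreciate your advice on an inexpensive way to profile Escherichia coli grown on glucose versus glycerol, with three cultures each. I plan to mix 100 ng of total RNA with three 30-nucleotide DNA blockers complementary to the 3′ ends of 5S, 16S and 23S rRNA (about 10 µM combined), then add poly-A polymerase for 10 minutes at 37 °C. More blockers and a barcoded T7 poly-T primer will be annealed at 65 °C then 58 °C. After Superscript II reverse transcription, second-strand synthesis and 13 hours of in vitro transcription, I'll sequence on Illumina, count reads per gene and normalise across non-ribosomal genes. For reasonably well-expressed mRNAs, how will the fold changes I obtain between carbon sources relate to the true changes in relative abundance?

Let's write each gene's count as its abundance multiplied by a capture efficiency and a library scaling factor. Tailing, reverse transcription and amplification make that efficiency vary between genes. But we're comparing each gene with itself, so it cancels unless it changes with carbon source.

Could the blockers upset that? At 10 µM they are in large excess, and short partial matches to mRNAs are possible at 37 °C. To block tailing, though, they would need to cover the RNA's 3′ end, and most chance internal matches should melt during the hotter annealing steps. A few transcripts might still be affected. If we lose half of one in both conditions, its fold change stays the same. The excess also helps, because the free blocker concentration hardly depends on the sample.

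What does differ between our samples? Glucose cultures usually grow faster and contain proportionally more rRNA, so residual ribosomal reads may differ. That changes our useful depth, but normalising across non-ribosomal genes removes it from the ratio. A median-ratio method also keeps a few strongly induced genes from shifting everything else.

We also capture RNA through its 3′ ends, including those of decay fragments, so a change in processing could alter a gene's yield per transcript. To invent a twofold response, that yield would itself have to change twofold. This could happen for individual genes, but it is unlikely to be widespread if we harvest both sets in exponential growth and stabilise the RNA promptly.

So, for reasonably well-expressed mRNAs, we should get fold changes that closely track the true changes in relative abundance, with some scatter and no general compression or inflation from the blockers. Strong induction of glpFK and glpD on glycerol is a handy check. These ratios describe shares of the mRNA pool, so they don't give us copies per cell.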